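Turning something off often leaves enough activity to register.

In deuterium magnetic resonance imaging, darkened room lights can still add radio noise, probably because their power supplies remain energised. The faint signal makes this matter, and only isolating the circuit gives a trustworthy quiet reference.

In Ai65F mice, a genetic stop cassette should prevent fluorescence until an enzyme removes it. Some blood vessels glow regardless, and can be wrongly included in a gene's expression map. The mechanism is unknown, so the cases share a pattern only.

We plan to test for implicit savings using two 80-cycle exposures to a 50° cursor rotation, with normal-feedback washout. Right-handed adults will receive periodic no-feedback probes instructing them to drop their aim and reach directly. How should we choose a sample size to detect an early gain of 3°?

First match what the measurements assume.

| Case | Supposed off switch | What remains |
|---|---|---|
| Scanner | Wall switch | Radio noise |
| Mouse | Stop cassette | Fluorescence |
| Reaching | Instruction | Probably some aiming |

Because strategies are recalled quickly, early aiming might rise by 20°. Leakage of 15% would then produce 3° without any implicit savings. More participants would only estimate that bias more precisely.

Change the measure before sizing the study. Replace probes with aim reports before every reach, subtract these from hand angle, and finish each exposure with ten no-feedback cycles. Use pilot variability in cycles 3–7 to power a two-sided test. Budget also for first-exposure controls with matched normal-feedback practice, because washout feedback alone can make relearning smaller.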